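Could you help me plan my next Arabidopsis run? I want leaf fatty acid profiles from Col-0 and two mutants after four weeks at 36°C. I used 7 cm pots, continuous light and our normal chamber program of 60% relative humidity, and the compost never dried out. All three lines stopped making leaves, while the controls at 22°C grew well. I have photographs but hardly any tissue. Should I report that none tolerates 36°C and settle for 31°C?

An apparent temperature limit depends on the humidity at which it was measured. Potted Arabidopsis can grow vegetatively for about a month at 36°C in humid air, so your failure does not establish a limit for these lines.

At 60% humidity, warming from 22°C to 36°C raises the air's vapor pressure deficit from 1.1 to 2.4 kPa. Your seedlings probably lost water faster than their roots could deliver it, despite moist compost. At 80%, the deficit returns to about 1.2 kPa.

First, confirm with a logger at plant height that the hot chamber holds at least 80%. If it cannot, add a humidifier or vented covers and recheck the temperature. Establish seedlings for seven days at 17°C, transfer them, and maintain that humidity until you harvest expanded leaves 25–30 days later. Your controls can stay at 60%, which gives a similar deficit. Expect no seed from the hot plants.

The 80% figure reflects one laboratory's experience, so try Col-0 at both humidities first, and report humidity with any limit.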